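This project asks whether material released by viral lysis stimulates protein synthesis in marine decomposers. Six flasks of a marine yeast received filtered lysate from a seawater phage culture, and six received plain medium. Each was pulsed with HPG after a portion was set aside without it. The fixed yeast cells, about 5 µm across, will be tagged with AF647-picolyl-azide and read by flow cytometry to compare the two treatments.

**Labeling.** We will use the conventional 30-minute copper click reaction. Short reactions become a concern when the events of interest are individual virions, whose faint signals can merge with instrument noise and justify six oxygen-free hours in dilute dye. Our events are whole yeast cells with vastly more protein, so that concern does not apply. All samples will receive the same fresh cocktail, react in the dark at room temperature and be washed three times.

**Gating.** Instrument settings will remain fixed. We will select single cells by scatter and call them positive above the 99th percentile of the corresponding HPG-free portion, stained in the same way.

**Outcomes.** The primary outcome will be each flask's median AF647 intensity minus that of its HPG-free portion. The percentage of positive cells will be secondary.

**Statistics.** The flask will be the unit of replication. We will compare lysate with plain medium using Welch's t-test and report the mean difference with its 95% confidence interval.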